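Cell fractionation is used to measure how much of a tagged protein enters the nucleus. However, the import blocker importazole can also reduce the protein's overall supply, possibly by impeding plasmid expression. The nuclear band then overstates the transport defect.

Calcein staining is used to measure drug export, with brighter cells implying less pumping. Yet gut microbes may brighten intestinal organoids by inducing the enzymes that switch the dye on. Both assays depend on a preparatory step that the treatment can shift.

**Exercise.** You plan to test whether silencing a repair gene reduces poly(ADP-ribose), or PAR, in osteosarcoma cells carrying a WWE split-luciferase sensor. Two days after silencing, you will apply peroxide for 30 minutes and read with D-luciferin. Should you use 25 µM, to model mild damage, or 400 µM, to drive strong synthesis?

**Solution.** Like protein supply and dye activation, light production can change independently of the process studied. If peroxide depresses it, both groups read low and a real contribution from the gene may be missed.

Use 25 µM. The sensor's peroxide response rises over approximately 12.5–50 µM, while larger doses suppress luminescence, probably through oxidative interference. There is no need to replace the assay if you stay within this range. Run about eight wells per condition, and repeat every condition with the nonbinding WWE mutant R163A. Calculate fold changes over vehicle, and attribute a smaller response after silencing to PAR only if the mutant remains flat.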